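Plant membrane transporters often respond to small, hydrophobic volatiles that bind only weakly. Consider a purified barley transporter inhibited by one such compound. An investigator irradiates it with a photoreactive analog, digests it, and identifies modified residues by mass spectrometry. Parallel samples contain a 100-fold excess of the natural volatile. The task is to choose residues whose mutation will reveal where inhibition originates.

Loss of labeling in the presence of the parent compound, called protection, strengthens a candidate. Requiring it, however, can discard real sites. At equilibrium, the fraction of labeling remaining is (1 + P/Kp)/(1 + P/Kp + L/KL), where P and L are free probe and parent concentrations and Kp and KL are their dissociation constants. With probe at its Kp, a 100-fold excess of a parent binding 200 times more weakly leaves 80%. Both molecules may also fit in one cavity.

Therefore, titrate the probe across its active range, plotting each peptide's labeled area over its labeled plus unlabeled area. Compare shapes, since heights depend on local chemistry. Repeat competition at low probe concentration.

Among sites that label early and plateau, rank protected ones first. Retain reproducible unprotected ones as unresolved, advancing those with structural or functional support. Rank nonsaturating sites last. Dock both compounds, allowing 5–11 Å between label and pocket, then mutate the lining and measure baseline transport and inhibition.

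Evidence for missed sites is limited, so check your ranking against any independently known site.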